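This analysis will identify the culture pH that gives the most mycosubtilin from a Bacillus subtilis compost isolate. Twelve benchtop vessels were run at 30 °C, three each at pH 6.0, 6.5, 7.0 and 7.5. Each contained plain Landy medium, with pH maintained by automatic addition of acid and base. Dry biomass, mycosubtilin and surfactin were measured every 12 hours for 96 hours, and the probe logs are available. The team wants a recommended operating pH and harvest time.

The natural first move is to plot production against time at each pH and compare the replicates directly. That is the right analysis for these cultures.

Such a comparison can mislead when acidic conditions are buffered with MES and the others with MOPS, because 100 mM MES can itself lower lipopeptide output severalfold. These vessels were held at pH by titration and contained neither compound. There is no buffer effect to separate out, so no repeat in MOPS is needed.

1. We will check the probe logs to confirm that each vessel tracked its set point, and report any sustained excursions.

2. We will plot biomass and both lipopeptides for every vessel over the full 96 hours. Surfactin can build up late and mycosubtilin can fall in stationary phase, so the last sample will not automatically represent the best harvest. Any curve still rising will be reported as having no observed peak.

3. We will calculate specific productivity for each interval as the change in titer divided by the mean dry biomass concentration and the elapsed hours. We will also calculate the ratio of mycosubtilin to surfactin at each sampling.

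4. We will model mycosubtilin titer with pH, time and their interaction as categorical fixed effects and vessel as a random effect. We will inspect residuals, use a log scale if scatter grows with the mean, and report differences with confidence intervals adjusted for multiple comparisons.

5. We will recommend the pH and harvest time with the highest mean titer, using productivity and product ratio to decide between conditions that cannot be distinguished.

If production is poor at a well-maintained acidic set point, we will read that as a real consequence of operating at that pH. The recommendation will apply to this isolate and medium within the range examined.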